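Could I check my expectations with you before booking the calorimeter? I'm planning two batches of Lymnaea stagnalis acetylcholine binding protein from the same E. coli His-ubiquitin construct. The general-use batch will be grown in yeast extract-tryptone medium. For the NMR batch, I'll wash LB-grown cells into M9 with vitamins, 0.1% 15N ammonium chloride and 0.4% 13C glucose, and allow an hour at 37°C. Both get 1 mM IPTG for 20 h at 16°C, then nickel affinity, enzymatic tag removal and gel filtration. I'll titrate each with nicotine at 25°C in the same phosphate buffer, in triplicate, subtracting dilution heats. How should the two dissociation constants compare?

Let's imagine we get two different dissociation constants despite tight triplicates and clean dilution blanks. Those checks cannot see a difference built into the protein batches, so we trace back to growth and purification.

Could M9 have given us poorly folded or wrongly assembled protein? It may well lower the yield, but we have the same sequence, a recovery period and the same slow, cold induction. Gel filtration then removes most aggregates and unassembled subunits. If some inactive protein survives, we mainly get a lower fitted stoichiometry, provided we let that parameter float. To shift the affinity, we would need a substantial population of stable pentamers with altered but still functional sites, which is unlikely. The isotopes offer little mechanism either, since 13C and 15N leave the contacts with nicotine essentially unchanged, and we aren't deuterating.

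Could the rich-medium batch carry a competitor, such as choline from yeast extract? That would weaken apparent nicotine binding without appearing in the blanks. But doubling the apparent constant requires free competitor at about its own dissociation constant. Choline binds weakly and exchanges quickly, so nickel washes and gel filtration should leave it far below that level.

We should therefore expect the two dissociation constants to agree within experimental error, probably within about 1.5-fold, with both roughly in the tens to low hundreds of nanomolar. The labelled batch may give us less protein, but it should bind nicotine just as well. We can book the calorimeter, collect the pentamer peak from each batch, and use roughly 10 μM binding sites with the same nicotine stock so that both transitions can be fitted.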